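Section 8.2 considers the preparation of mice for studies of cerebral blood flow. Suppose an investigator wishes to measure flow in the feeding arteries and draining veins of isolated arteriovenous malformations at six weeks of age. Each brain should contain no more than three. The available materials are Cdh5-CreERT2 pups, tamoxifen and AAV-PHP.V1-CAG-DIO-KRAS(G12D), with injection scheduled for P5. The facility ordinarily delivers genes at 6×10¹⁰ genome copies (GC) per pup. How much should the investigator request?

The desired lesion count sets the dose. The facility's usual amount kills these mice by P20, and even 1×10⁹ GC causes dozens of lesions and premature death. Whether or not special susceptibility of newborn endothelium is the reason, 3×10⁷ GC suffices for about two true malformations, with survival into adulthood. Because lots can differ, one or two litters are tested first, with deaths recorded and whole brains scored at P42. The dose is shifted about threefold until most survive with one to three lesions. This investigator should request pilot injections at 3×10⁷ GC.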